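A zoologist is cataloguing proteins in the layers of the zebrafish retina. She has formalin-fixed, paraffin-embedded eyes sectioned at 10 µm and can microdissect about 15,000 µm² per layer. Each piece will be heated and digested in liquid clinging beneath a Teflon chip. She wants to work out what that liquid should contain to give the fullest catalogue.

Omit the detergent, for reasons that follow from where peptides go.

The signal reflects protein extracted and digested, minus whatever is lost along the way. In tubes, walls capture much of a tiny sample, so dodecyl maltoside (DDM) pays its way. A hanging droplet touches only a small patch of Teflon, probably leaving little to rescue. Costs remain, including weaker surface tension, although the full mechanism is unsettled. With costs and little benefit, expect identifications to peak at zero DDM, with no low-dose optimum.

Next, the droplet must survive heating and support trypsin. Use 13 µL of 25 mM triethylammonium bicarbonate, enclosed over a prechilled well whose vapour limits evaporation.

Formalin crosslinks then require 40 minutes on an open 90 °C block. After five minutes of cooling, digest with 2.5 µL of 10 ng/µL trypsin/Lys-C for an hour at 37 °C, acidify, and transfer to C18.

This reasoning needs checking in retina, since experience elsewhere is mixed. Prepare at least five matched pieces with DDM and five without, and compare separate searches.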